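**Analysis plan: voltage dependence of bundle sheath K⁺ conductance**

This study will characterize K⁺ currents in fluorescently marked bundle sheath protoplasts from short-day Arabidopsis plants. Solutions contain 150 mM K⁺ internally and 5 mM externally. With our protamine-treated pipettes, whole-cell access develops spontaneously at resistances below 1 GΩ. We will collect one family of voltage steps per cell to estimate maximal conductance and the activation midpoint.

We will command 0 mV before contact, throughout settling, and for 20–30 seconds between sweeps. Without a prior gigaseal, conventional negative holding often causes escalating inward current and cell loss. Acquisition will begin once current has declined and stabilized, normally within ten minutes, and small steps confirm adequate access and input resistance. Because K⁺ channels stay open at this hold, we will fit background conductance and omit leak subtraction. Support for this choice is limited to one laboratory's experience, so we will document drift and survival.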